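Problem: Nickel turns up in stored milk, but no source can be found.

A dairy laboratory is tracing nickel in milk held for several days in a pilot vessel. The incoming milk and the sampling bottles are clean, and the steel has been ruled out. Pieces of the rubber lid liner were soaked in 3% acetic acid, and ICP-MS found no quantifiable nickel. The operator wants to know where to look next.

Retest the liner in 50% ethanol, alongside fresh pieces in acid, and take each element's higher result. Some rubbers give up almost no nickel to acid yet release substantial amounts into ethanol, the usual dairy simulant. Lead can behave likewise, so the liner has not been cleared. Soak separate replicates at 2 mL per cm² for ten days at 40 °C, with blanks for both liquids. Ethanol's likeness to milk is unsettled for rubber, so confirm a suspected source by comparing milk stored with and without the liner.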